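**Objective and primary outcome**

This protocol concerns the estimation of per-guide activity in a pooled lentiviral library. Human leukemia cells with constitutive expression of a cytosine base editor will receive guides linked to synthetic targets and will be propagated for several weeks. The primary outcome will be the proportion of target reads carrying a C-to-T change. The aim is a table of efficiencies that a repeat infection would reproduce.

**Rationale.** In such cultures, mean editing and agreement between replicates decrease from about three weeks after infection, even with coverage maintained. Although edits are heritable, their frequency depends on which cells expand. Using the final harvest, or all harvests together, would therefore admit the least reproducible data.

**Sampling.** Two separately infected replicates will be passaged above starting coverage. Pellets will be frozen every three or four days, including days 10, 14 and 17.

**Eligible harvests.** The stable window, expected to span days 10–17, will be identified from mean editing, replicate correlation at target positions 4–8, and correlation between days. Late harvests with reduced editing or agreement will be excluded.

**Estimation.** Guides with fewer than 100 reads in any included sample will be removed. Each remaining guide's counts will be summed across the window within each replicate. Because serial harvests are not independent, agreement will be reassessed between the two pooled replicates before they are combined. The reported efficiency will be edited reads divided by total reads from the stable window of both infections.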